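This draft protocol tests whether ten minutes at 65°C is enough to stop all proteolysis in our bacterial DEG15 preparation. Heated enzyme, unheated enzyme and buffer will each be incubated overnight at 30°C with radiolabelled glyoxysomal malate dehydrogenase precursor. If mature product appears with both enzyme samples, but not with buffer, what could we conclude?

The readout is a cut that many enzymes can make, so it says little about the kind of activity responsible. Unrelated proteases and nonspecific DEG15 both mature this precursor. A claim of native processing would need thiolase and citrate synthase, which bacterial DEG15 may leave uncut even with calcium and calmodulin.

Nonspecific cutting may well produce your band too. But you are asking whether any proteolysis survives, and cleavage of any kind answers that. The result would show that the heating is insufficient, so keep this substrate.

1. Mix 10 µL of precursor with 10 µL of each sample.
2. Incubate as drafted and compare the three on one gel.
3. Reject the heat step if the heated sample gives product that buffer does not.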